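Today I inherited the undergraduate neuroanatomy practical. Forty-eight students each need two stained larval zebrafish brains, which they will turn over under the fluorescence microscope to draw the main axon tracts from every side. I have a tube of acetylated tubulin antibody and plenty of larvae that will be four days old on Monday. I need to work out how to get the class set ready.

Hand dissection after paraformaldehyde would swallow a working day, so I will fix the anesthetized larvae in 2% trichloroacetic acid in PBS with 1% Triton X-100, overnight at 4°C. Once washed, they get 10–20 minutes of rocking in 1 mg/mL collagenase in PBS. When they start coming apart, I will rinse and swirl gently, freeing whole brains together. Tubulin stains well this way, although some antigens and bright-field detail suffer. With no established yield to go on, I will count what a small batch gives first.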